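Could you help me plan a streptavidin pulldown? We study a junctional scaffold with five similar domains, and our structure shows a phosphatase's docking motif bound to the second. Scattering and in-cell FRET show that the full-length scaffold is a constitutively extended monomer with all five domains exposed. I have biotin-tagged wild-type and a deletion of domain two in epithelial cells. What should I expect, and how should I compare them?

Expect reduced binding, or little change if other domains share the job. A deletion can push recovery above wild-type when a scaffold is normally folded shut and the mutation frees hidden sites. Your measurements show that all five domains are already exposed, so wild-type is a fair baseline and the standard design will do.

Process wild-type, the deletion and a tag-only control together, using the same lysate amounts and washes. Confirm that the deletion is soluble and that phosphatase input is comparable. Divide recovered phosphatase by captured scaffold, and collect at least three independent experiments. Also test a phosphatase with its docking motif deleted, to establish that the interaction runs through that motif.

If recovery falls to the tag-only level, domain two accounts for the detectable binding. If it falls partway, domain two contributes and something else supplies the rest. If it stays level, consider redundant sites and try the other four domains individually as bait. Residual binding would not by itself count against your structure.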